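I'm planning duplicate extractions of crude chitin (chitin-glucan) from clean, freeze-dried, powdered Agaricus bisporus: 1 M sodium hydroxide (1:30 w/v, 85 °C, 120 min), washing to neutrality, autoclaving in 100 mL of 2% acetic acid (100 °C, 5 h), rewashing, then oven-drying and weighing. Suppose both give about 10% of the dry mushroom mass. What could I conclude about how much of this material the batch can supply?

A chitin chain in this powder starts out packed into hydrogen-bonded fibrils and linked to glucan. During two hours in hot 1 M alkali, the surrounding protein, lipid and soluble polysaccharide are stripped away, while the chain stays insoluble. It then passes through washes, five hours in hot dilute acetic acid, further washes and drying. It could be lost if the alkali converted it into acid-soluble chitosan, but that needs roughly half its acetyl groups removed and normally takes far stronger alkali. The acid may trim some glucan and remove a little chitosan, but the chain should reach the balance still within the intended chitin-glucan complex.

Minerals might travel with it, since acetic acid is a mild demineralizing agent. Mushrooms contain roughly 10% ash by dry mass, so retaining much of that would matter greatly. However, their minerals are mainly potassium salts and soluble phosphates, which leave as soon as the powder is wetted and washed. There is no calcified matrix like a crustacean shell, and clean mushrooms carry little grit. The small amounts of calcium and magnesium salts face hours of hot acid, and sodium from the alkali is washed out. Lowering the true yield from 10% to 9% would require a tenth of the product to be mineral, whereas a few percent or less is a reasonable rough expectation.

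The batch can therefore be expected to supply about 100 g of crude chitin-glucan per kilogram of freeze-dried powder by this procedure, with the product dried to constant mass and comparable washing and recovery at larger scale. That is a plausible yield for this species. It includes the bound glucan, as intended, so the amount of pure chitin will be lower.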